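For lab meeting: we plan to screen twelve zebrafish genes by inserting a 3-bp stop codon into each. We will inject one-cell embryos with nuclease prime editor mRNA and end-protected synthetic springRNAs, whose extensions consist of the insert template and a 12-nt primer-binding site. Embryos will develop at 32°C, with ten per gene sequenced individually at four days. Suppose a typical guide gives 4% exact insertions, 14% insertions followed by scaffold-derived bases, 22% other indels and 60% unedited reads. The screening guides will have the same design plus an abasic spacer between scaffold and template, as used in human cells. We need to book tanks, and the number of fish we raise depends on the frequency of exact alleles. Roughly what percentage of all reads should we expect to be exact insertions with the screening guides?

The tempting estimate is 4% + 14% = 18%: the spacer stops reverse transcriptase before the scaffold, so every scaffold-bearing insertion becomes exact. That requires both that the block works and that the shortened product is joined just as successfully.

I have little reason to doubt the block. Stalling at an abasic site is a property of the polymerase and template, and should persist at 32°C. Guide degradation is also an unlikely source of a large difference, since both designs are end-protected.

The joining step troubles me more. These springRNAs have no homology arm, so the editor leaves a short 3′ overhang that must be retained and joined to the other side of the break. In cultured human cells, classical nonhomologous end joining does this well. Early zebrafish embryos rely heavily on polymerase theta-mediated joining, which pairs short microhomologies and commonly loses or adds bases.

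What would that do to the 14%? Some of those insertions may have survived precisely because the copied scaffold supplied a longer tail, with somewhere to pair downstream of the stop codon. With the spacer, only three new bases remain, and nothing is designed to match the opposite end. Those events could become other indels or lose the insert altogether. I infer this from the repair biology, so it is a risk rather than a known outcome, but it means I cannot count lost scaffold reads as gained exact reads.

The existing 4% shows that exact joining is possible, and cleaner overhangs might feed that route somewhat. It does not show that overcopying is what limits it.

I would expect roughly 5% exact insertions, with far fewer scaffold-bearing reads, and book tanks on the present 4%. I am moderately confident that the yield will stay well below 18%, and less sure of the precise figure. Before releasing any tank space, I would use your four-day sequencing to revise the numbers gene by gene.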